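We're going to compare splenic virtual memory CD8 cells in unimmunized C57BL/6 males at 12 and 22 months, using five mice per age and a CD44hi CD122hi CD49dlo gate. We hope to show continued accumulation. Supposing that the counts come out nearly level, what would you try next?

I would first ask whether everything you count under that name is one population. A defining sign may be shared by things that nobody examined when it was adopted. Pinkness marks infected root nodules, for instance, yet hormone-treated chickpeas can make pink ones with no symbionts, padding the tally.

Your tally can be padded by Ly49+ regulatory CD8 cells. They are near their peak at 12 months and dwindle afterwards, which could conceal a continuing rise in virtual memory cells.

This may not hold in every colony, as results vary among labs, so check it, ideally in the first run. Add anti-Ly49 clone 14B11, divide each mouse's gate into positive and negative cells, and compare the Ly49− numbers per spleen. Enlarge the older group too, because mice beyond 20 months vary widely.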